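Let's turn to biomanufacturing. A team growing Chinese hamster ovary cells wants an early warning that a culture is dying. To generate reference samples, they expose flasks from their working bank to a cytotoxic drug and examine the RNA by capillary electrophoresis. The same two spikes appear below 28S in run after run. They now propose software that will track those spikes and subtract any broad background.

That software might erase the very response they need. In uninfected cells, drug-induced rRNA breakdown is usually broad and diffuse, while tidy spikes can come with Mycoplasma. Agreement between runs is no protection, since every flask came from one bank. So run a Mycoplasma PCR on those flasks first. If it is positive, remake the references in verified clean cells and see whether the spikes become a smear. You need that check because the evidence across cell types is thin and spikes have other causes. Then count the diffuse signal as damage.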